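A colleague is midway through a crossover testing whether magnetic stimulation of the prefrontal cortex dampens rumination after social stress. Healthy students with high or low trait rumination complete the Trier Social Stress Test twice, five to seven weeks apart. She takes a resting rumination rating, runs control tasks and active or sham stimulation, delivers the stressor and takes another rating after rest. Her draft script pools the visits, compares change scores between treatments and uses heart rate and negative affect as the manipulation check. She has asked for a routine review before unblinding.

The script never checks that rumination was induced at each visit, and the treatment comparison depends on that. Heart rate and negative affect can respond both times while reliable rumination increases, measured from an early baseline, go from around 40% of high ruminators to nearly none. Pooling would conceal this.

She may also find about a third of that group reliably below baseline after visit two. This would not establish relief, because scores can decline before the stressor and hide a subsequent rise. The evidence is limited to one laboratory, and that decline has not been confirmed for second visits separately.

I recommend these changes.

1. Add a rating immediately before the stressor in all remaining sessions. Retain the resting baseline, with its rest matched to the post-stress one. State that completed sessions cannot show when a decrease occurred.
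2. Prespecify an active-versus-sham comparison of first visits now, and recalculate its power. Any crossover simulation should include zero and negative second-visit changes.
3. Calculate the reliable change index, (post − pre) / (SD × √(2 × (1 − r))), from the baseline standard deviation and the scale's reliability r. Do not change the denominator between visits.
4. Tabulate increases above 1.96, decreases below −1.96 and unchanged cases by visit and trait group, against both baselines wherever available. A simple responder split would bury the decreases.
5. Compare the visits' starting scores. A higher start on return would suggest that anticipation contributes.
6. Graph raw scores by visit and add treatment order to the model. A treatment difference that changes sign with order suggests a visit effect.

If second-visit increases sit near the 2.5% expected from error and the mean fails to rise, whichever baseline is used, she should report that this visit says little about preventing rumination. Her next trial would be better run in parallel groups with a single exposure.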